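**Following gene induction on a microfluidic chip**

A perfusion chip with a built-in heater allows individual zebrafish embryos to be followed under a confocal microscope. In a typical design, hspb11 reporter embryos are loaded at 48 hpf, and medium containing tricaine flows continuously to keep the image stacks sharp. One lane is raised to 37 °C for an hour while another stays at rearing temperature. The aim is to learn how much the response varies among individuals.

The perfusion schedule must change before this design can answer the question. Gentle heating seems to induce the reporter by way of vigorous muscle contraction, and tricaine during the pulse removes the response. Continuous anesthesia would yield sharp images of little more than baseline variation.

Choose chambers that retain each embryo while letting its tail move. Perfuse drug-free medium through heating and recovery, using brightfield video to verify that warming increases twitching. Switch to tricaine 4–5 hours after the pulse, immediately before collecting consistently oriented trunk stacks.

To validate the device, also run warm and control lanes with anesthetic present during the pulse, accumulating 20–30 embryos for each of the four conditions. Fold induction is the warm lane's mean intensity over that of its matching control lane. It should exceed one only where embryos could move. Individual variation can then be assessed in those embryos against the spread of their controls.

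The supporting evidence is narrow. Hotter pulses, later imaging and other promoters, including hsp70, each require their own four-condition check.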